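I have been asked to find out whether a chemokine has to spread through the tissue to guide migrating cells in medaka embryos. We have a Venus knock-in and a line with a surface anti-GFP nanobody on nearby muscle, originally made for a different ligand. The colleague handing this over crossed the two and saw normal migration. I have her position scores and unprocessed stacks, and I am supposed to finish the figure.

Before drawing anything, I need to see Venus collecting on that muscle. A matching tag does not guarantee capture, and an empty trap would also give normal migration. If the muscle is dark, I will express the chemokine's own receptor there, in a form that binds it. I will confirm accumulation, then compare ligand in correctly positioned cells with stage-matched controls, so distance cannot explain a drop. Depletion will probably be partial, so many cells may still arrive. I am borrowing this from worm FGF work and must verify it in medaka.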